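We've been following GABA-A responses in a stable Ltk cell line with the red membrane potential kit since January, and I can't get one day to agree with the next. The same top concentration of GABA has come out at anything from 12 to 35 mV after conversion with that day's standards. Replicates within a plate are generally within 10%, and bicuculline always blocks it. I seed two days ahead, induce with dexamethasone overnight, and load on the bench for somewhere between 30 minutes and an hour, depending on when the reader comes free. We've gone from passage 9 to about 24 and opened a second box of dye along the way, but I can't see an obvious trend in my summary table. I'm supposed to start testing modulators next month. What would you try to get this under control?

I'd fix the loading first, since 30 to 60 minutes at bench temperature can leave the dye at different stages of equilibration. Book the reader, load for 60 minutes at a controlled 25°C, and use single-use aliquots from one dye lot.

The conversion may also be adding scatter. Before running anything, plot each day's GABA response as ΔF/F0 alongside its calibration slope. If ΔF/F0 is steady while the millivolts wander, the standards are the problem. Refit potassium standards as ln(F/F0) against ln(K), using only points above 10 mM and allowing an intercept. Nernst conversion needs potassium to dominate the potential, which it may not in Ltk cells, so unusually shallow slopes may be inflating your millivolts. Check by patch clamp before relying on those values. If GABA varies while the potassium response holds, suspect receptor expression or the chloride gradient. Drifting together points to loading or cell condition.

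For expression, thaw an early vial, bank it and stay within about ten passages, fixing seeding density, serum lot, and dexamethasone dose and hours. For chloride, use one buffer recipe and a fixed time in it, since that gradient sets how far GABA can move the voltage.

Then compare 30 and 60 minute loading, early and late passage, and both dye boxes if you can, on one plate, repeated on three days. Overlapping effects could easily be hiding in your summary table.

You don't need matching millivolts to start on modulators. Run a GABA curve each day, test at its EC20, and normalise to maximal GABA on each plate, with diazepam as a reference if your receptor is benzodiazepine sensitive.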